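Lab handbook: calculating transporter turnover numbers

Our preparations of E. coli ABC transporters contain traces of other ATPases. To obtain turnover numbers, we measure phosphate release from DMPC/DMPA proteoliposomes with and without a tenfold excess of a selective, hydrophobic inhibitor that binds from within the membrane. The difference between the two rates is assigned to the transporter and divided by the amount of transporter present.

1. Verify inhibition before subtracting. These lipids may leave the transporter almost fully active at this dose, making calculated turnover far too low.

2. Prepare matched POPE/POPG (4:1) liposomes. Native-like lipids can need roughly 30 times less inhibitor, possibly because it enters them more easily.

3. Titrate both preparations from 1 to at least 300 inhibitors per protein against their own solvent controls. That factor has little evidence behind it and needs checking.

4. Calculate turnover in the mixture where inhibition plateaus at a low dose, because very high doses may damage the bilayer.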